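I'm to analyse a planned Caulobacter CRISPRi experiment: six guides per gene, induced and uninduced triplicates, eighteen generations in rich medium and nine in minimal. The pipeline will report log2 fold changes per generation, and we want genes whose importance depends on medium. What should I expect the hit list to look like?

One ratio is decided before any data arrive: double the run, double the effect. If a preset ratio is wrong, whatever is estimated has to compensate. I remember this from two-colour counts of viral genomes founding an infection. Impose a fifty-fifty colour split on an uneven one, and the founder count falls.

My compensating quantity would probably be the medium effect. So I might get real biosynthesis genes mixed with impostors: falsely minimal-specific if depletion plateaus, falsely rich-specific if knockdown starts late. I can't predict which will dominate.

I'll plot rich against minimal log2 fold changes first. Anything but a straight slope of two means simple division won't do. Then I'll estimate doublings per strain (generations plus log2 fold change), align the induced samples with limma's cyclic LOESS, and rebuild counts for the interaction test. Before that test I'll replot. If the slope is now near one, exposure goes in as induced or uninduced, so I don't correct twice. If it's two, I'll use generations.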